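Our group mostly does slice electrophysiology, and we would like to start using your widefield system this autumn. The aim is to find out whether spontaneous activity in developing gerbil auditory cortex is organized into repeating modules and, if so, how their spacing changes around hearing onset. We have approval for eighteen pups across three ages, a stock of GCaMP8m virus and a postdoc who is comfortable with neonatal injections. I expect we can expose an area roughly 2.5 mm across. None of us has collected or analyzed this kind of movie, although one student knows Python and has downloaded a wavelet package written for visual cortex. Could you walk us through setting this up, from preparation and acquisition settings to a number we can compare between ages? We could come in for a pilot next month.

Use next month's pilot to check expression and whether 2.5 mm holds enough repeats, since spacing above roughly 0.8 mm will be hard to measure.

1. Allocate three pups to the pilot and five per age, around P9 to P10, P12 to P13 and P16 to P18, bracketing hearing onset near P12.
2. Inject at P0 to P1. Pilot the youngest age, when expression will be weakest.
3. Fit a headpost and window, keep pups warm, and record unanesthetized in quiet if your approval allows, because anesthesia alters spontaneous activity.
4. Start with 470 nm excitation, 20 to 30 Hz and 10 to 20 µm pixels for 30 to 40 minutes, aiming for 100 events. Save dark frames, vessel and ruler images.
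5. Correct motion, mask vessels, calculate ΔF/F and extract one image per event.
6. Remove broad gradients identically across ages, then compute seed correlation maps. Look for repeating peaks exceeding those from randomly rotated and shifted events. Early activity may form tonotopic bands, which you should measure across their width.
7. Take each pup's median peak spacing as your number, and compare ages that show repeats, with pups as replicates.

Before visiting, have your student test the wavelet package on synthetic patterns inside a 2.5 mm mask, resetting its pixel size and wavelength range. Wavelets can return plausible spacings without modules, apparently by fitting the mask itself, so also run a uniform map through each pup's mask (a smooth decay with matched noise if the package subtracts the mean). Compare wavelet spacings only between ages that differ from these controls in a paired test. A match leaves spacing unresolved. If nothing repeats, compare event width instead.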